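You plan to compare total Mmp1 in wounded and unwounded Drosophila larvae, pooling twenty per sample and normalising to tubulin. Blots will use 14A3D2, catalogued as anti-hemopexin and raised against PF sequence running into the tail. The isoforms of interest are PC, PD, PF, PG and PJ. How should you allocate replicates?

Model answer: The total rests on one detector recognising several variants. Any variant lacking the recognised feature goes uncounted, however often we replicate. Antithrombin binding, similarly, reports only some 3-O-sulfated motifs in heparan sulfate, and can vanish while most remain.

Here the variants are splice isoforms. 14A3D2 detects PF and PC but misses PJ, so totals would read low, and a switch towards PJ would resemble loss.

Before allocating larvae, I would translate every isoform and align it against the entire immunogen. PD, PF and PG are one protein. PC shares about 30 residues with it beyond the hemopexin domain, which PJ lacks and which probably hold the epitope. I would verify a common-domain antibody on separately expressed, tagged PF, PC and PJ, then use it on independent pools to estimate variance and set replicate numbers.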